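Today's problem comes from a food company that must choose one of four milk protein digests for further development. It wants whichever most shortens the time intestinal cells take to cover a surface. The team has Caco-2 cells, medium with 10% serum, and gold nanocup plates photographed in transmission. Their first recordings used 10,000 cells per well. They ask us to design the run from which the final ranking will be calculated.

Your ranking depends on the coverage curves, and those depend on cells lying close to the gold. With serum alone, weak adhesion can leave you ranking noise. Positively charged polyethyleneimine, or PEI, usually attaches Caco-2 better and yields more signal than bare gold, poly-L-lysine or collagen IV.

So treat wells and blanks with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash away the toxic excess with two changes of sterile water. Take each baseline in warm medium already containing its digest, since both film and liquid affect refractive index. Replace that with 100 µL of matching medium carrying 20,000 cells, because half that number gives a sparse signal.

Photograph every quarter hour for 72 hours. In your most sucrose-responsive channel, subtract mean cell-free background and measure covered area. Verify full coverage by staining, and only then rank the times to half coverage.

Experience with PEI varies between laboratories, and it might bind charged peptides or mask attachment effects. Check both the gain and your ranking using some uncoated wells.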